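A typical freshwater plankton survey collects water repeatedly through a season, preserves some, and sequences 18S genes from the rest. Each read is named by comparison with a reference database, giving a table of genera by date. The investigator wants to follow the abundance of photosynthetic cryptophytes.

Build the curve from cells scored for chloroplasts. Every cryptophyte yields 18S reads, and a classifier names them by ancestry. Heterotrophs closely related to algae can therefore receive algal names. After CRY1 and Goniomonas are discarded, the signal still equals phototrophs plus a changing, possibly dominant, heterotrophic contribution. One sum cannot reveal both terms.

Hence, label preserved cells with a general cryptophyte probe, counterstain with DAPI, and calculate (labeled cells with chloroplast autofluorescence ÷ all eukaryotes) × eukaryotes per milliliter. Evidence for the hidden contribution is limited, so tally the colorless cells too.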